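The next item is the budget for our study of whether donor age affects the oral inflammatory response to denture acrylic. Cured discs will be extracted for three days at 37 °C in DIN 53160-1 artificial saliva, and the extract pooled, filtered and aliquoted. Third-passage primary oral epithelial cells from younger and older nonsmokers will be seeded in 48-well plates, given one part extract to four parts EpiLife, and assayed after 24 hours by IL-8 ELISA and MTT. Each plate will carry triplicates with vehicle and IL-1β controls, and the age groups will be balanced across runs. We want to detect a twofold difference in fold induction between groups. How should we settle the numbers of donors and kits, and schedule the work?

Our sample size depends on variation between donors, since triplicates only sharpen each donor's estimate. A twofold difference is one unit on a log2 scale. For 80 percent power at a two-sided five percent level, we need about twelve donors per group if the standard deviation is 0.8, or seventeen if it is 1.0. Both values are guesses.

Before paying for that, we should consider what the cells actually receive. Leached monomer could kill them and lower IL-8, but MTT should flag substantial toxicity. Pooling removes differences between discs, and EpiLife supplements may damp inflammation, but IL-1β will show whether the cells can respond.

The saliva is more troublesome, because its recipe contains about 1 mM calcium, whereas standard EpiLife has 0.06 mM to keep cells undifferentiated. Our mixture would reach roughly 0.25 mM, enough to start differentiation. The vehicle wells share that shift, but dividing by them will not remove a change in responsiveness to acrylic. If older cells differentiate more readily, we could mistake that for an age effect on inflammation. The wider issue is what the vehicle alone does to our readout. If acrylic adds 100 units to a baseline of 100, we see twofold induction, but on a baseline of 1,000 we see almost nothing. Arithmetic cannot tell us which applies. It took an experiment to show that salt-only saliva at this strength can raise epithelial IL-8 by roughly an order of magnitude without lowering viability. That rests on limited evidence, and calcium has not been shown to be responsible.

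We will buy three ELISA plates now and titrate blank saliva from 1 to 20% against plain EpiLife, using younger and older cells and diluting supernatants as needed. The study will use the highest percentage that stays within control variation and still allows clear IL-1β induction, or extraction in medium if all fail. We will then estimate donor variation with that extract, revise our placeholder of seventeen per group, order one plate per four donors plus spares, and schedule age-balanced weekly runs.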